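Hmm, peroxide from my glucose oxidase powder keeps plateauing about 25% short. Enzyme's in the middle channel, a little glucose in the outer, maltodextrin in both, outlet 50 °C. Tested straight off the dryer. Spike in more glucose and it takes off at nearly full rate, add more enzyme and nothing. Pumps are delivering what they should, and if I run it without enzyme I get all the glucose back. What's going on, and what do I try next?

Most likely, some glucose is being oxidised during spraying. The feeds meet in wet, well-aerated droplets, and the peroxide made there can evaporate or decompose. Your spikes show that the enzyme works and the glucose has run out, while the enzyme-free run clears simple drying losses.

The other good candidate is catalase in your enzyme preparation, which would destroy peroxide during the assay and give similar spike results. Check that first by mixing the unsprayed feeds at the same ratio and assaying identically. A full yield points to the dryer. If that also falls short, add a known amount of peroxide to the enzyme without glucose. If it disappears, switch to a low-catalase grade. If it holds, let the reaction run longer, since the enzyme uses only beta glucose and the remaining third or so must mutarotate first. Mutarotase will speed up that slow tail.

To confirm reaction in the dryer, dissolve fresh powder directly in dilute acid to stop the enzyme, then measure glucose and gluconate. About a quarter of the glucose appearing as gluconate would settle it. Use HPLC, or remove the enzyme before neutralising for a hexokinase assay.

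In that case, I'd next swap the feeds, with glucose in the middle and enzyme outside. Glucose probably diffuses into the core, where your enzyme now stays wet and active longest. Fed outside, the bulky enzyme should stay near the surface, which dries first. The benefit isn't certain for glucose oxidase, so compare peroxide yield and enzyme activity both ways.

If that isn't enough, chill both feeds, raise the maltodextrin to around 20% so the droplets set sooner, and cut the enzyme to the lowest loading that gives an acceptable rate. If you can dry under nitrogen, that is the more direct fix, because turnover needs oxygen. Sparge the feeds and use it for both atomising and drying gas, with suitable ventilation.

The dependable fallback is to dry the enzyme and glucose separately with maltodextrin and blend them. Store either version with desiccant, as moisture will restart the reaction.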